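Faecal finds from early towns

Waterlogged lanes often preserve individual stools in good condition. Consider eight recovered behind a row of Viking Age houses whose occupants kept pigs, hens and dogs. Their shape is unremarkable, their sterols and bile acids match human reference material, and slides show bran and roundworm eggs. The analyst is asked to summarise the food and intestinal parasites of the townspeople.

Verify the producer of all eight by DNA before writing that summary. Neither appearance nor a clear lipid match rules out a dog, whose food and worms would then be ascribed to people. Shotgun sequence an interior extract to roughly 2–4 million reads, deduplicate, and calculate the dog share of combined dog and human reads. No threshold is validated, so use blanks, adjacent sediment and securely identified stools for comparison. Authenticate by fragment length and terminal C-to-T changes. Exclude dog-dominated specimens as possibly canine, and label those lacking usable DNA "human-like lipid profile, producer unconfirmed."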